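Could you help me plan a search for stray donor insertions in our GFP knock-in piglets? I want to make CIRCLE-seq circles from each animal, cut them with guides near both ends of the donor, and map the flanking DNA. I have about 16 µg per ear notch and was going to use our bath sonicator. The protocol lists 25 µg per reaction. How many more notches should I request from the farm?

Switch to enzymatic fragmentation and test your yield before requesting any. The 25 µg figure reflects recovery after sonication, and enzymes may cut the requirement severalfold. Your insertion search uses the same circles, so the same saving applies. Take 4 µg without EDTA, digest it to roughly 300 bp with a kit such as KAPA HyperPlus, and finish the circle preparation. Recovery is circle mass over input mass. Budget 250 ng divided by recovery for every reaction and control, and call the farm only if you fall short. The benefit isn't widely established, so start with one piglet.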